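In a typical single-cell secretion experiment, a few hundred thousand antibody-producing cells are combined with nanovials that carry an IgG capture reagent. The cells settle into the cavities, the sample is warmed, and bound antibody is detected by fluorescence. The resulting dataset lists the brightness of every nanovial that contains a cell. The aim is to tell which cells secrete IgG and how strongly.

The usual precaution is loading on ice, but chilled cells still release some IgG into liquid that bathes every nanovial. Thus brightness = own secretion + neighbors' IgG, and washing removes neither once captured. To suppress the second term, mix unconjugated anti-IgG into the cells at about 25 µg/mL before they meet the nanovials. To preserve the first, rinse it away before warming. Collect for about 30 minutes, since saturation erases differences between secretors. The dose is provisional, so confirm against unblocked loading that non-secretors dim while bright cells remain bright.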